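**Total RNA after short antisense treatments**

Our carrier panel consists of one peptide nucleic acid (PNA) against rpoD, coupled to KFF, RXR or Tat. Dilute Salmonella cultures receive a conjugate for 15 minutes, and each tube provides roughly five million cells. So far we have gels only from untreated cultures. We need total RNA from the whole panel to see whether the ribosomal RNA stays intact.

1. Lyse stabilized cells with 0.5 mg/mL lysozyme in TE (pH 8.0) for 5 minutes at room temperature. Hot formamide can shift 23S and 16S bands after Tat-PNA treatment, even with column cleanup.
2. Add 3.5 volumes of RLT, then ethanol to 60%, to bind RNA to miRNeasy columns.
3. Compare RNA from every intact conjugate treatment with untreated RNA on a denaturing gel, since free Tat and other carriers can miss the artifact. Evidence is limited to one strain, so confirm that the bands align.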